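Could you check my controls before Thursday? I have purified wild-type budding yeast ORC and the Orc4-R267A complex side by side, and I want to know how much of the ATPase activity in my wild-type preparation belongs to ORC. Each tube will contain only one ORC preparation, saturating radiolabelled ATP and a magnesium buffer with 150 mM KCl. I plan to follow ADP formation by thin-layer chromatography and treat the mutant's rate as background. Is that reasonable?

Yes, go ahead. Orc4-R267A misleads when a result depends on origin binding, because in stringent gel shifts it loses ATP-stimulated binding despite looking normal in milder footprinting. Such experiments call for wild-type ORC with ATPγS. Your tubes contain no DNA, so that defect cannot affect the rates, and the mutant is a suitable hydrolysis-dead control.

Use equal protein concentrations, include a blank without protein, and fit the early, linear part of each time course. Subtract the mutant's slope from the wild-type slope to estimate ORC's own activity, assuming the preparations are similarly pure.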